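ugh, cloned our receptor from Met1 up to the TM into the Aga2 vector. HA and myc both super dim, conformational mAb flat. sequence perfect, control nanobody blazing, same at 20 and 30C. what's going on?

Starting at Met1 probably put the receptor's own signal peptide into your fusion, and running up to the TM may have added a hydrophobic tail too. The vector already supplies a leader, so the native one becomes an internal hydrophobic segment that can get the whole protein retained and degraded. That fits both tags being dim and cooling not helping, and the nanobody clears your cells, induction and tag staining.

Here is what I'd check, in order:

1. Look up the signal peptide in UniProt or SignalP, and reclone from the first mature residue, usually around 20 to 30 residues in. Check the topology while you're there. If it is a type II receptor, Met1 to the TM is the cytoplasmic tail, and you need the other side.
2. Inspect the C-terminal boundary on a predicted structure. Leftover TM residues or a short hydrophobic stretch before them can cause the same trouble, even if annotated as extracellular. End just after the last folded domain, perhaps at an exon junction, keeping disulfide pairs and the epitope intact.
3. If the boundaries are clean and it is still dim, the ectodomain may fold poorly in yeast. Try the smallest complete domain or domain pair carrying the epitope, or fuse Aga2 to the other end. Also consider whether it normally needs a partner chain.

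The quickest test is to make the mature ectodomain, a version also trimmed at the C-terminus, and the epitope domain in parallel, since which end matters depends on the receptor. PCR them from your existing plasmid with 40 bp vector overlaps and gap repair straight into yeast. Induce for 24 to 48 hours at 20°C beside the original and the nanobody, and you should know in about a week.

If both tags and the mAb come up, you're done. HA without myc, in the usual HA-insert-myc layout, suggests clipping, so look for exposed KR or RR sites that Kex2 could cut. If both tags recover but the mAb stays flat, confirm that it stains receptor-positive mammalian cells, then suspect misfolding or yeast glycans covering the epitope. Trimming won't fix an unstable fold, but you can lightly mutagenize the trimmed construct, sort for mAb binding relative to display, and check hits with a second conformational antibody. Should none of the versions bind, switch to HEK293 surface display, where you do want a working signal peptide and a membrane anchor.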